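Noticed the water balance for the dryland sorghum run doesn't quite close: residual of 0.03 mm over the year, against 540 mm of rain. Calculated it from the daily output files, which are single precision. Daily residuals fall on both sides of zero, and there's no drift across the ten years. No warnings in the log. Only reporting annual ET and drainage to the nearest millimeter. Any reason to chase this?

No, that balance is closed for your purposes. A residual of 0.03 mm is about 0.006% of the rainfall and far below the nearest millimeter you are reporting.

Daily residuals of both signs, with no drift over ten years, are what you would expect from numerical noise, such as rounding in the output or solver tolerance. A missing flux or a real leak would normally accumulate in one direction.

Go ahead and report ET and drainage as they are. If you want a line for the methods, say that the annual water balance, calculated from daily output, closed to about 0.03 mm.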